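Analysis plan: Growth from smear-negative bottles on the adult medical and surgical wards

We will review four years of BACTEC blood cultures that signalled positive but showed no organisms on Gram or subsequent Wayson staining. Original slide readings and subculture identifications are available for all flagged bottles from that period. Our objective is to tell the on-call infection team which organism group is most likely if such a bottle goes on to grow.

Quoting the hospital's overall isolate ranking would favour staphylococci and could badly understate yeasts, which escape both stains far more often. We will therefore count, within each group, isolates detected by Gram (G), by Wayson alone (W) and by neither (M), keeping Candida albicans separate. We will report the rescue rate, W/(W+M), the double-miss rate, M/(G+W+M), and each group's share of all double misses, with confidence intervals. We provisionally expect yeasts, mostly C. albicans, to make up about half. Support for that figure is narrow, so our own shares will determine the advice.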